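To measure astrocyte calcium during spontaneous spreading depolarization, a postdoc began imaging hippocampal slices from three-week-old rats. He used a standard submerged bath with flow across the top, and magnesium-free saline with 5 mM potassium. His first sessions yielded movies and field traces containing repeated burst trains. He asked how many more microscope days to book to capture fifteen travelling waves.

The usual answer is to divide fifteen by a published low-magnesium incidence, but that fails when the incidence belongs to another species or chamber. Submerged rat tissue mostly produces seizure-like events in this saline and seldom, if ever, spreading depolarization (SD). Neither youth nor added flow underneath is likely to change that, so extra days could yield no waves.

He should change to mice and superfuse both faces of the slice. Both changes matter, because about four in five mouse slices then give SD, against one in five in his present bath.

For the booking, divide the target by the expected incidence. Counting one wave per positive slice, he needs about 15/0.8, or 19 slices, compared with 75 under top-only flow. He should allow each a full hour and image CA3, where SD usually begins. He should count a wave only when a DC shift of around −3 mV accompanies a transmission increase advancing at 3–4 mm/min.

These yields have a narrow evidence base, so a short pilot should precede the full booking.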